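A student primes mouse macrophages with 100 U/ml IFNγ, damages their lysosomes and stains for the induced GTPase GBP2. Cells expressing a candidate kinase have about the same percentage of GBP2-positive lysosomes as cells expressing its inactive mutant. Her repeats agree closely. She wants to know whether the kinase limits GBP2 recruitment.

The cytokine dose sets how much protein a regulator must act on, while a positive score shows only that enough arrived to be seen.

**1. Why might her consistent counts miss real inhibition?**

Heavy priming may supply GBP2 beyond the kinase's capacity. Even where recruitment drops substantially, lysosomes may remain visibly stained. Repetition corrects neither problem.

**2. What should she do next?**

She should titrate IFNγ in control cells from 0.1 to 100 U/ml, including an untreated sample. She then compares kinase, mutant and vector at rising-curve doses, especially the weakest giving dependable staining, and at 100 U/ml, verifying comparable GBP2 expression. Selecting damaged lysosomes with an independent marker, she measures GBP2 intensity minus background at fixed, unsaturated exposure. The reduction for each dose and experiment is 1 − (mean active intensity / mean control intensity).

**3. Which outcomes would answer her question?**

Dimming that requires active kinase and disappears with stronger priming supports masked inhibition. No dimming across the responsive range, with narrow confidence intervals across experiments, is a convincing negative. Masking has little direct evidence behind it, so she must test it in her own cells.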